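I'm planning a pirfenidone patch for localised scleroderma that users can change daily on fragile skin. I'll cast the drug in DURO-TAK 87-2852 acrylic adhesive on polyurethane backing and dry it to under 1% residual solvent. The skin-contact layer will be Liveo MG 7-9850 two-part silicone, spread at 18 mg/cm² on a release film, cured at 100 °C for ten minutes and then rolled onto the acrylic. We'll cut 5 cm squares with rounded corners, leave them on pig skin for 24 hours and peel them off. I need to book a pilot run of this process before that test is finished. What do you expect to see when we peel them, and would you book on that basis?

When you peel this patch, the force has to pass from the polyurethane through the acrylic and silicone to the skin. It comes off cleanly only if the contact with skin is the weakest link, so I would follow how each bond is made.

The silicone cures with a platinum catalyst, which drugs and adhesive ingredients can inhibit. However, you cure it separately, and ten minutes at 100 °C should be adequate for a layer roughly 180 micrometres thick. Residual solvent below one percent is unlikely to soften things much. Acrylic generally grips polyurethane well, and rounded corners should limit edge lifting over a day.

That leaves the join between acrylic and silicone. A soft silicone gel normally gains its anchorage by curing against a suitable carrier, wetting it and bonding or locking into its texture while still liquid. Yours will already be crosslinked when it meets the acrylic. Rolling gives contact, but little chemical bonding or interpenetration, and acrylic adhesives grip silicone surfaces poorly. Meanwhile, the other face has 24 hours to settle into the skin's creases.

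The gel's gentle adhesion works in your favour, but that same gentle adhesion is essentially all that holds it to the patch. Even successful removal of the release film would offer little reassurance, since that film is designed to let go more easily than skin.

I therefore expect the backing and acrylic to lift away on at least some squares, leaving silicone on the pig skin in patches or sheets, and I would not book this process. I would instead cure the silicone directly onto a thin, open nonwoven carrier, laminate its bare face to the acrylic, and book once that version peels cleanly after 24 hours and passes enough pirfenidone. Separation is a forecast from the construction, but I put it at about two chances in three, too high for committing a pilot run.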